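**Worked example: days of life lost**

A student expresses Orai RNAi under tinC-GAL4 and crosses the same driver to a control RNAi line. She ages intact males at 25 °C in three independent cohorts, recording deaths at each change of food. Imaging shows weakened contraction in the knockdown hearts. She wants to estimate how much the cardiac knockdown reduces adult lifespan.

The ordinary comparison is appropriate. Intact flies give an inflated deficit when the knockdown also damages their wings, as happens with Orai under 4xhand-GAL4, probably through its activity in the wing hearts. That case calls for removing wings from all groups at eclosion. This student used tinC-GAL4, which spares the wings, so clipping is unnecessary. She should plot Kaplan–Meier curves with age counted from eclosion, subtract the knockdown median from the control median in each cohort, and report the average deficit with its uncertainty.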